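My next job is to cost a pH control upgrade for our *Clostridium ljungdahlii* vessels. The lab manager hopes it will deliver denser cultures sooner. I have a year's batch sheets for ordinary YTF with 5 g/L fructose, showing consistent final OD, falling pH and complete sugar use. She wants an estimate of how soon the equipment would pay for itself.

Any payback estimate assumes acid is the constraint, yet ordinary YTF supplies this organism too little iron. Such cultures finish their fructose dependably, but can take roughly twice as long.

I will inoculate paired vessels, give one of each pair 8 mg/L ammonium iron(II) sulfate hexahydrate, and track sugar and OD closely. If uptake plateaus with fructose left, and iron abolishes that plateau, supplemented batches become my costing baseline. The benefit needs checking with our ingredients. If neither iron nor other nutrients help, I will test pH next.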